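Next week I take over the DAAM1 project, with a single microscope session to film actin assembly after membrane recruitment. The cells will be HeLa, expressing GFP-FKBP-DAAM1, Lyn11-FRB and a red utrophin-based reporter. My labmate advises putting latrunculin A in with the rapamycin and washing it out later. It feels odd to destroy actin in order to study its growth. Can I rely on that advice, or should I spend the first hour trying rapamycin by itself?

I can rely on it. For exactly this fusion, anchor and cell line, latrunculin lets rapamycin bring DAAM1 to the membrane, whereas an hour of rapamycin by itself achieves almost nothing. The existing network is what limits the formin's movement, so taking it down makes sense after all. What I can expect is obvious enrichment at the cell outline, possibly with GFP still in the cytoplasm, and I won't count that remainder as failure.

For timing, one approach that works is to wait for the green outline and for the red signal to break down into small foci. I'll budget 15–20 minutes and keep the frame interval short, because in rapamycin the foci only stay for five minutes or so.

After washout, recruited cells put on actin at the membrane and lose it centrally. I'll prepare a companion dish for the same pulse and rinse without rapamycin, to show the ordinary return of the cytoplasmic network.

So I'll start the session with 500 nM latrunculin A and 1 µM rapamycin together, rinse into warm medium containing just the 1 µM rapamycin, and film regrowth right away.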